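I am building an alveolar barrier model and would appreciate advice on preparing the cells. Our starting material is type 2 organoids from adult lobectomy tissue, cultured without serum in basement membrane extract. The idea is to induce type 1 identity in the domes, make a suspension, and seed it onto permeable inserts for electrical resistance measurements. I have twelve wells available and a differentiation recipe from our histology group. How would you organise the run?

Keep every component of your expansion medium, CHIR99021 and growth factors included, and simply add a LATS inhibitor. That is enough to produce strongly AGER-positive cells. Your histology recipe probably also withdraws those supplements. This suits fixed specimens, but adult organoids may shrink, develop vacuoles and become so hard to dissociate that few intact cells reach the inserts.

Begin treatment around day ten, with 10 µM TRULI as a first guess, and renew it every two to three days for one week. Then disperse the domes in TrypLE at 37°C. Triturate and examine them at four-minute intervals until mostly single, which can take half an hour. Stop with 10 mL of cold wash medium and pellet at 400 × g for five minutes.

You will be seeding a mixture of type 2 and mainly transitional cells. To encourage flattening, use collagen I or invasin and an air–liquid interface. Better health is judged from appearance, growth and handling, so first spend two wells measuring live AGER-positive yield, and test barrier formation separately.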